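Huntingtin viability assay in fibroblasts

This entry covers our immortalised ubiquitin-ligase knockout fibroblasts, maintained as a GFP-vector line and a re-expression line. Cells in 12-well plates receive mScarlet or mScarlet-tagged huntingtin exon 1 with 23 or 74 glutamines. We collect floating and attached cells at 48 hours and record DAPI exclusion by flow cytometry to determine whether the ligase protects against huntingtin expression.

Dividing Q74 viability by Q23 or mScarlet is customary, but either control may selectively kill knockout cells, masking vulnerability and rescue.

1. Include reagent-only wells for each exact derivative, because carrying the GFP vector may change tolerance.
2. Divide every construct's viable fraction by its line's reagent-only value, so that harmful controls become visible.
3. Switch to mScarlet normalisation only if mScarlet scores near one in every line. Otherwise, present all three values, so shared toxicity stays visible.
4. Recheck new derivatives, because evidence for generalising this effect is slight.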